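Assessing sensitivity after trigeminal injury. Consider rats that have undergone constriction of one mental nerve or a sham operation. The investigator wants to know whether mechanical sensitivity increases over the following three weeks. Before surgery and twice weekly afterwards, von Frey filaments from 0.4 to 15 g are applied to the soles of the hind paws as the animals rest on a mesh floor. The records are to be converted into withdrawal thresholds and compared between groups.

A withdrawal threshold depends on where an animal is touched and what it is doing at the time. When the chin is tested, rats investigate the filament and have to be occupied with hand feeding. Thresholds then average roughly 16–32 g, requiring filaments up to 40 g, and the uninjured side can drift upward after surgery and imitate hypersensitivity.

In this example the injury is facial, but the stimulus goes to the paws of resting animals. No feeding is involved, so the ordinary paw series and procedure are appropriate. Biscuit training, fasting and heavier filaments are unnecessary.

1. Let each rat settle in its enclosure until exploration stops. Test while it is awake, with all four feet down, and keep the tester unaware of its group.
2. Apply the 2 g filament from a series of 0.4, 0.6, 1, 2, 4, 6, 8 and 15 g. Press perpendicular to the middle of the sole until it bends, and hold for several seconds.
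3. Count brisk lifting, shaking or licking as a response. Repeat the trial if the animal simply walks away, and leave a pause between applications.
4. Choose the next weaker filament after a response and the next stronger after none. Once the outcome first changes, give four more stimuli, yielding six around threshold.
5. Compute the 50% threshold in grams as 10^(X + kδ). Here X is log10 of the last force in grams, k is read from Dixon's table for the observed sequence, and δ is the mean log spacing, about 0.22 for this set. Assign 15 g if the strongest filament is reached without any response, and report how often this occurs.
6. Compare changes from baseline between injured and sham rats, allowing for repeated measurements.

A decrease beyond that in shams can be read in the usual way, as mechanical hypersensitivity of the paws. It does not establish how sensitive the chin has become.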